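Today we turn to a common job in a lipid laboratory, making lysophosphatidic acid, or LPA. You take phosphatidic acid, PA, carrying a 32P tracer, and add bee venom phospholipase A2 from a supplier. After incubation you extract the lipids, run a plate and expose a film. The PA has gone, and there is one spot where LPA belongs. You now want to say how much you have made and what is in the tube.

An autoradiograph shows only what still carries the label. If LPA loses its phosphate, it becomes monoglyceride, which stays in your chloroform and leaves no mark on the film. The radioactive phosphate washes into the water. You get one beautiful spot whether or not this has happened.

And with commercial bee venom enzyme, it can happen. The evidence is qualitative, and the contaminating phosphatase is inferred, so I cannot give you a percentage to subtract. You have to examine your own bottle.

Begin with a small time course, including a tube without enzyme. If you can get PA labelled in its glycerol, include that, because the monoglyceride will then be visible.

Now comes the habit that matters most: count what went in, and count both phases afterwards. Some intact LPA stays in the water, so pull it into butanol before calling the remainder phosphate. Subtract the control's phosphate counts from the digest's, divide by the input counts, and call the answer f. Provided all the PA went through LPA, each mole gives 1 − f moles of LPA, f of monoglyceride and one of fatty acid, before extraction losses.

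Then look for the third lipid directly. Your usual solvent piles neutral lipids at the front, so run another plate in hexane, diethyl ether and acetic acid, 60:40:1. Include monoglyceride, diglyceride and fatty acid standards, and stain with primuline. Diglyceride would hint that PA itself is losing phosphate.

If monoglyceride builds up, digest more briefly, or use less or cleaner enzyme. Where composition matters, purify the LPA on a preparative plate and stain again, because a fatty acid control says nothing about monoglyceride's effects.

Finally, measure the LPA you recovered, by phosphate assay or by dividing its counts by the PA's decay-corrected specific activity. Call the extract crude until you have shown that both phosphate release and monoglyceride are negligible.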